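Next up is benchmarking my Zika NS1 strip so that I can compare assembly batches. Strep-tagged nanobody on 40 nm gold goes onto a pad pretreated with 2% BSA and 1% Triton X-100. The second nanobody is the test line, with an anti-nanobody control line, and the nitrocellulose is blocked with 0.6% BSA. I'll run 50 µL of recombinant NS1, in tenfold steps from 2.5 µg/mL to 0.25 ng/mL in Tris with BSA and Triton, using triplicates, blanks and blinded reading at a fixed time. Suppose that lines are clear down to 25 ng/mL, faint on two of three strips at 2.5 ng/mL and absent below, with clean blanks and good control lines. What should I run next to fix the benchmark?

Run a twofold series in the same buffer at 40, 20, 10, 5, 2.5 and 1.25 ng/mL, with about ten strips per level plus blanks. Then confirm the lowest consistently positive level on 20 strips, and take the lowest concentration giving at least 19 positives, with clean blanks, as the benchmark.

The tenfold series only brackets the reliable limit between about 2.5 and 25 ng/mL. Two faint lines out of three suggest that 2.5 ng/mL is near the visual threshold, so the benchmark will probably be around 5–10 ng/mL.

Serum could shift that limit or add background, but this comparison is between assembly batches, all tested in the same buffer, so it doesn't affect the benchmark.

Keep the 50 µL volume, reading time and blinding fixed, and freeze single-use aliquots of one NS1 lot. Test each new batch with blanks, the benchmark concentration, half that concentration and 25 ng/mL, alongside retained reference strips stored dry.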